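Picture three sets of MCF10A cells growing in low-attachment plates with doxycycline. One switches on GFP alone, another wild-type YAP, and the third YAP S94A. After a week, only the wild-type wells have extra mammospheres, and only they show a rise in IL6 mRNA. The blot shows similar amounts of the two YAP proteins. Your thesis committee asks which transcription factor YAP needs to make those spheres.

Most of us would point to the S94A wells and answer TEAD. But that mutation weakens association with serum response factor too, and actually removing TEAD can give you more spheres and more IL6.

So silence the expressed TEADs together, alongside a control hairpin, and then induce GFP or wild-type YAP. Make sure CYR61 and ANKRD1 decline. Now take the extra spheres YAP produces over GFP with TEAD silenced, and divide by the extra spheres with the control hairpin. If the cells are healthy, roughly zero supports a TEAD requirement. Roughly one or more argues against it.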